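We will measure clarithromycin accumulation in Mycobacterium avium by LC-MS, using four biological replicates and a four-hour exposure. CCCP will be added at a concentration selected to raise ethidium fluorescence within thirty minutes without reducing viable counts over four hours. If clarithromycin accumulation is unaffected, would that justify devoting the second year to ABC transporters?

Killing by CCCP is the customary objection, and the viability criterion answers it.

My reservation is that an entire class of mechanism would be rejected using a probe calibrated on another molecule over a shorter time. Outside its calibration, a probe's failure to change anything is ambiguous: the mechanism may be missing, or merely undetected.

Here the ethidium response would be taken as proof that proton-driven clarithromycin export must have been exposed. If that is wrong, the second year omits the relevant genes. In M. abscessus, a dose effective on ethidium can leave linezolid unchanged although genetic evidence implicates the proton-driven MmpL family. That concerns one drug and one transporter, with no established explanation, so it is grounds for checking in M. avium.

The null would support only “no detectable CCCP effect”, and would not favour ABC transporters. Please budget instead for inducible knockdowns across families, with non-targeting controls and depletion times adjusted for this slow grower. Fix half of each culture in 4% paraformaldehyde for an hour, and compare clarithromycin with undepleted controls separately in live and fixed cells. An increase restricted to live cells would suggest efflux. Commit the second year to a transporter if its guide-resistant active form reverses that increase and a similarly expressed inactive form does not.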